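Seeing fruit flies walk freely under a low lid, you might conclude that the lid has no effect. Yet a millimetre less headroom can change their paths and social contacts. Females' movement changes more, probably because they are larger, so confinement can pass for a sex difference. Clearance has to be judged against the body that occupies it.

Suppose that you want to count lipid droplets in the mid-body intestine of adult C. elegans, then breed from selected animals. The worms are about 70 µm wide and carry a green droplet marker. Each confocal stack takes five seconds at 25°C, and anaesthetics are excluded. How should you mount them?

Any slide and coverslip puts an animal under a ceiling, and small changes in its height can change movement out of all proportion. Your coverslip corresponds to the arena lid, although here you want confinement. Leave slightly too much room and droplets will shift between slices, to be missed or counted twice.

The height needed is a particular fact about worms. In 30% Pluronic F127 gel, uncompressed adults move about 120 µm in five seconds. Spacers of 40 µm still allow about 24 µm, whereas 30 µm spacers, flattening them to just under half their diameter, leave 1–2 µm.

We recommend mixing 30 µm polystyrene beads into 30% w/v F127 at 4°C. Mount within two minutes, pressing until the coverslip rests on a single layer of beads. Results vary between labs, so track a landmark in several animals at five-second intervals before counting. Finish within ten minutes, which adults tolerate well, then dissolve the gel in buffer and pipette them onto a plate.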